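Electrical pacing is meant to make cultured heart cells comparable by equalising their beating rate. Yet it can hide genetic differences in beat duration, probably because each stimulus arrives before differences in starting voltage develop. An aid to measurement has altered the behaviour being measured.

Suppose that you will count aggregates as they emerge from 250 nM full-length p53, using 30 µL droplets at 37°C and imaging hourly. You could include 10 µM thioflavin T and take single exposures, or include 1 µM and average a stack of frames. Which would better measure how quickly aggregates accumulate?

Here too, the aid acts on an unfinished process and can change its course, although the mechanisms differ.

| Role | Heart cells | p53 |
|---|---|---|
| Aid | Pacing | Dye |
| Process | Electrical beat | Assembly |
| Possible loss | A genetic difference | Aggregates that would have formed |

The analogy cannot tell you the dose. For dilute p53, 10 µM thioflavin T inhibits aggregation, perhaps by binding assembling protein, so the first option makes accumulation look too slow.

Choose 1 µM, which reveals particles without significantly disturbing them, and average about 50 frames of 50 ms. To confirm, grow reactions in 0, 0.5, 1, 5 and 10 µM dye, then bring all to one concentration before counting. Keep the lowest that supports live imaging and agrees with the reaction grown without dye.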